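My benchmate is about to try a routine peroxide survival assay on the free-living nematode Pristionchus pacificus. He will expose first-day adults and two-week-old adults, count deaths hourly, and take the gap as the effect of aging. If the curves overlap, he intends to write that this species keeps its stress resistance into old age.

**Review**

Overlapping curves could conceal a rise followed by a fall. In C. elegans aged at 20°C on FUdR, resistance on juglone plates peaks around day 3, with day 1 below even day 12. Findings vary between labs, and he should treat the peak in his species as unknown.

He should assay days 1, 3, 5, 8 and 14 side by side, using heat as well as peroxide. For each stressor, he should then compare the two-week-old animals with the best-surviving age and base his conclusion on that gap.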